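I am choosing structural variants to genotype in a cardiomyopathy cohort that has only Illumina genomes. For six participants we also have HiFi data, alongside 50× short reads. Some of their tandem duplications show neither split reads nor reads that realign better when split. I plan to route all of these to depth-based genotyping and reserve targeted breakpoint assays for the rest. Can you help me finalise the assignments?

Hold off on that routing, because it could discard many usable breakpoints. Around three quarters of unsupported duplications can be expected to have distinguishable junctions, usually with very few accurate Illumina reads across them.

1. For isolated variants, assemble the carrier haplotype's HiFi reads with 2 kb flanks. Insist on one event of the right size, three or more closely matching spanning reads, and no leftover variants, since a faulty consensus looks both novel and badly sequenced.
2. Align every read-length window crossing a breakpoint to the local reference, with and without just that duplication. Record the proportion favouring the edited version.
3. Remap that participant's short reads to the allele and tally crossings free of mismatches and indels. Use supported duplications as your benchmark. Ordinary depth includes noisy reads and other copies.

Send proportions under 0.3 towards depth or long-read methods. Those reaching 0.5 with fewer than five clean reads are candidates for a breakpoint assay using another chemistry. Pilot it in known carriers, as these counts do not reveal why sequencing failed. Where both values are high, revisit alignment and caller settings.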